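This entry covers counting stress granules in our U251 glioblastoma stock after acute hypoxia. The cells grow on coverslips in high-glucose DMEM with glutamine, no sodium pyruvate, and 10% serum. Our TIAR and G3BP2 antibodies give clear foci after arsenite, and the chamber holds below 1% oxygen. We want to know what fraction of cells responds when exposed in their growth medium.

Expose these cells in the medium they already grow in. A medium switch is useful when cultures contain sodium pyruvate, which can prevent hypoxic granules and is present in Neurobasal, DMEM/F12 and many DMEM formulations. Our DMEM is made without it, so the ordinary procedure applies.

1. Prepare hypoxic and normoxic coverslips in triplicate, and handle them alike. The normoxic set reveals any granules caused by culture conditions or handling.
2. Take half the medium off every well just before exposure. A smaller volume carries less dissolved oxygen into the chamber.
3. Flush for ten minutes with 95% nitrogen and 5% CO2, and confirm that oxygen is below 1%. Nitrogen displaces the air, while CO2 maintains the pH of the bicarbonate buffer.
4. Incubate for two hours in total, flushing again at the midpoint to keep oxygen low. This is a suitable starting time for an established line.
5. Have fixative ready before unsealing, and apply it immediately. Granules dissolve within 15–30 minutes once oxygen returns, so a delay lowers the count.
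6. Stain for TIAR and G3BP2, and accept only cytoplasmic foci containing both. Requiring two markers helps exclude specks and unrelated structures.
7. Examine about ten fields and at least 100 cells per condition in each replicate, so that one unusual patch cannot dominate the result.
8. Record the percentage of positive cells and the granules per positive cell. These describe how widespread and how strong the response is.

For later runs, use the shortest exposure that gives a clear response with negative normoxic controls. Include the full medium formulation in your record so that others can reproduce the conditions.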